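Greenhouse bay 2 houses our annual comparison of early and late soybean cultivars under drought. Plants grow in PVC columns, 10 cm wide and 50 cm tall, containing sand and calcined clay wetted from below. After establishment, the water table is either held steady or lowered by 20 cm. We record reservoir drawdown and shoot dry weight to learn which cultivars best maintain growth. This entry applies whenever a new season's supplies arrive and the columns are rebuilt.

1. **Approve the clay by raising soybeans to maturity in the mix.** Moisture tests are insufficient, because a product that conducts water well may still cause dead leaf patches or kill plants early.
2. **Sleeve every column with polyethylene, even for shoot-only harvests.** Bare PVC can give stunted, shallow-rooted soybeans, undermining the controls against which drought is judged.
3. **Sleeve the borders too.** Smaller border plants provide less shade.
4. **Keep sleeve bottoms open, and fill with 60% sand and 40% clay by volume.** The mix must touch the mesh below to draw water.
5. **Saturate, drain for about four days, and sow.** Waiting lets the moisture profile settle.
6. **Check root depth in several controls at harvest.** Shoot weights alone can hide a poor baseline. If growth is weak, investigate sleeves and clay first, followed by surface dryness.
7. **Require a replicated comparison before dropping sleeves.** Their benefit is unexplained and known from only one soybean system, so measure shoot mass and rooting depth with and without them under your own conditions.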